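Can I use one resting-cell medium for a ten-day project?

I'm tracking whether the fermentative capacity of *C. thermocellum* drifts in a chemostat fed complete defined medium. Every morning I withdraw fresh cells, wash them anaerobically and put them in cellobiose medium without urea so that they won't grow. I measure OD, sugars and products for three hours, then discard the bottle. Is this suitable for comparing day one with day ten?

Yes, carry on with your urea-free medium. Trouble arises when the same cells go without nitrogen for about a day or longer, because fermentation then winds down with much of the sugar unused. That is when you would retain urea and restrict sulfur. Although your project lasts ten days, each sample comes from a well-fed culture and spends only three hours without nitrogen.

Subtract half the molar glucose release from the cellobiose consumed per liter, divide by biomass concentration and elapsed time, and compare the same sampling window from one morning to the next.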